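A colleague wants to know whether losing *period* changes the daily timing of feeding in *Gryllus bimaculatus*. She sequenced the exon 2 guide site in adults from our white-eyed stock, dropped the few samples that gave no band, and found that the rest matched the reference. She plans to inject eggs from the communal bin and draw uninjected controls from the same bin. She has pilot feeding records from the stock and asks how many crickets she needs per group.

The sample size cannot be settled until the controls are known to have a working gene. This strain can already carry a large *period* deletion that removes exon 2 and mimics a knockout. Homozygotes among the controls could shrink the difference and inflate the pilot variance, and adding animals would not remove the bias.

Her dropped samples may be those homozygotes. Her clean reads may include carriers, because only their intact chromosome amplifies. She should proceed as follows.

1. Isolate virgin males and females, and amplify exons 1, 2 and 3 alongside an unlinked control locus. Include the dropped samples. Repeated failure of exons 2 and 3, with the other reactions working, suggests a homozygous deletion.
2. Map the gap with amplicons along the gene, and sequence cDNA amplified between exons 1 and 16. House affected crickets separately as references.
3. Take the square root of the homozygote fraction as q, and estimate carriers as 2q(1−q), assuming autosomal inheritance and random mating. Even 4% homozygotes would mean that about a third of the bin are carriers.
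4. Above all, show that every founder has two copies. Measure exon 2 by quantitative or digital PCR against a single-copy autosomal reference. Accept ratios near 1 and reject those near 0.5.
5. Breed cleared animals in single pairs, checking offspring copy number and rhythms before pooling. After editing, confirm that each apparent homozygote has two copies and that both parents carried the edit.

The deletion is documented in only one colony, so ours may be free of it, and the copy assay needs validating here. Once she has cleared families, she should repeat the feeding pilot with them and use that variance to calculate group sizes.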